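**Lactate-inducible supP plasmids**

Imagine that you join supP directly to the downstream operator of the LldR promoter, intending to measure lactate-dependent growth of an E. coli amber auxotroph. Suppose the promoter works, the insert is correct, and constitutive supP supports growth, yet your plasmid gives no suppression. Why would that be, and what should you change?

1. Suspect the junction. Transcribed operator attached to supP can inactivate it entirely, although RNase P removes natural leaders. The reason is unresolved: the extension might stay attached, or too little RNA might accumulate.
2. Preserve the operator's position, because repression depends on it.
3. Insert a hammerhead ribozyme after it, because this is known to revive suppression. A natural leader is an unproven alternative.
4. Pair the hammerhead's 5′ arm with supP's initial bases so that it cuts immediately before the tRNA, then repeat the growth assay.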